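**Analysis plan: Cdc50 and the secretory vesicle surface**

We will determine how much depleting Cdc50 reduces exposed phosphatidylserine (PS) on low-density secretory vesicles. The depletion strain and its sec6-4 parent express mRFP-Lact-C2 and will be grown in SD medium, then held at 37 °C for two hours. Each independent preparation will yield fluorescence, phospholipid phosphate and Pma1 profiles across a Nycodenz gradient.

A simple mutant-to-parent ratio could present nearly complete PS loss as a mild defect. In SD, vesicles lacking PS may retain around two-thirds of the parental fluorescence, making losses look about threefold smaller. Because this level is poorly established and varies with medium, we will measure it in every preparation.

1. Each run will include sec6-4 cho1Δ cells, which cannot synthesize PS, expressing the same probe. All strains will share SD containing 1 mM ethanolamine.
2. We will calculate fluorescence per phospholipid, F, across the shift-dependent peak containing Pma1.
3. The primary outcome will be (F of mutant − F of cho1Δ) / (F of parent − F of cho1Δ), calculated per preparation and reported with a confidence interval.
4. We will test the mutant against both controls. A match to cho1Δ will be reported as no detectable exposed PS. If the controls overlap, we will draw no conclusion.

Equal background among strains and linearity above it remain untested assumptions. Any claim about flipping will also require total vesicle PS.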